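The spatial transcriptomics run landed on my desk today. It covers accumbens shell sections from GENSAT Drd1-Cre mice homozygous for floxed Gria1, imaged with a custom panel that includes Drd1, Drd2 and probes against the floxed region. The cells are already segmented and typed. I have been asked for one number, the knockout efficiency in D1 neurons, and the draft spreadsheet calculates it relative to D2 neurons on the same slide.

That ratio could understate the knockout and conceal its spread, because this driver can strip a floxed transcript from most shell D2 neurons too. Evidence across alleles is thin, so I need to check ours. I'll run Cre-negative and germline-null sections alongside fresh conditional ones. The null matters because probes aimed at deleted exons can still call roughly a fifth of null cells positive. For each cell type, I'll calculate retention from positive fractions as (conditional − null) / (Cre-negative − null). I'll write "selective" only if D1 approaches zero and D2 approaches 100%.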